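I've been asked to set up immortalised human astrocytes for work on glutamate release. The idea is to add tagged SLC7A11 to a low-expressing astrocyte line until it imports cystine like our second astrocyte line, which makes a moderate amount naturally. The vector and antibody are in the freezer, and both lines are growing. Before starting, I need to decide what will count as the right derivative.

I'll define "right" by cystine uptake. In human cancer lines, a low expresser given C-terminally tagged SLC7A11 can need more protein than a natural moderate expresser to import as much, even though blots rank unmodified lines reasonably well. I can't assume astrocytes behave that way, but it is reason enough to measure.

I need several expression levels, reaching beyond the second line's band. I'll compare their radiolabelled cystine uptake per microgram of protein with that of both starting lines, keeping everything unstressed and checking specificity with erastin.

Is that sure to work? I can rely on the comparison to tell me whether import matches, whatever the protein is doing. Adding SLC3A2, the partner SLC7A11 needs to reach the surface, would be only a gamble. Competition for it is just one possible explanation for the gap, and I'd need the uptake assay to see whether it helped.

I'll order the tracer and start the glutamate work with whichever derivative equals the second line's import, heavy band or otherwise.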